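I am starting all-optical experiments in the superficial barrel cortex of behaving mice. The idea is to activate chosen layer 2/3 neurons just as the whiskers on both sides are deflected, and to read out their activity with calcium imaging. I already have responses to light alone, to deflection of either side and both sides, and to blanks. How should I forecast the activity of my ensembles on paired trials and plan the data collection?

Make the forecast by cell class. Whisker input recruits inhibition, yet the neurons it drives well still respond at about the sum of their separate responses. A blanket reduction would underrate them, while simple addition would overrate everyone else.

1. Sort the cells on held-out trials. Use the area under the ROC curve (AUC) between sides for preference. Score responsiveness as 2 × AUC − 1, comparing deflections with blanks.

2. Add the mean light response P and whisker response S. Leave that sum untouched for well-driven, contralateral-preferring cells. Subtract about 0.1 ΔF/F for untuned and ipsilateral-preferring cells.

3. Run a pilot that mixes light, whisker, paired and blank trials, since the evidence for that figure is narrow. With paired response C, compute the shortfall D = P + S − C per class and session. It should shrink towards zero in the most responsive cells.

4. For power calculations, provisionally give D a standard deviation near 0.1 across target groups, and also try a smaller effect.

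5. Screen generously, because perhaps one cell in seven will prefer the contralateral side. A whole-ensemble average will mostly describe untuned cells.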